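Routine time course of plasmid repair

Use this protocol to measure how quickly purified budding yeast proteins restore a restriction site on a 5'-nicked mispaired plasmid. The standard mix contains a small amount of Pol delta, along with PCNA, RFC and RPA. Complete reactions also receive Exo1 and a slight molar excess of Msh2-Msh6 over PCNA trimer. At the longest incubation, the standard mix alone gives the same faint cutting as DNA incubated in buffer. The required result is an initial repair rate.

1. Review the blank. When Pol delta is plentiful enough to restore the site by strand displacement, Msh2-Msh6 can nearly abolish that signal through its PCNA interaction, making a polymerase-only blank too high. Here the standard mix yields nothing above buffer. There is no displacement background to lose, so ordinary blank correction is valid.

2. Start the complete reaction and the blank together, and stop aliquots at several matched times. Include the routine controls lacking Exo1 or Msh2-Msh6 to confirm that both are required.

3. Digest all samples under identical conditions and run them on one gel, so differences in cutting reflect repair.

4. Divide the intensity of the two product bands by total lane DNA to correct for loading. Subtract the blank fraction, which accounts for plasmid that was already cleavable.

5. Multiply by the fmol of input plasmid and fit a line to the early points, before the curve flattens. Report the slope in fmol per minute. Recheck the blank if the Pol delta dose or preparation changes.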